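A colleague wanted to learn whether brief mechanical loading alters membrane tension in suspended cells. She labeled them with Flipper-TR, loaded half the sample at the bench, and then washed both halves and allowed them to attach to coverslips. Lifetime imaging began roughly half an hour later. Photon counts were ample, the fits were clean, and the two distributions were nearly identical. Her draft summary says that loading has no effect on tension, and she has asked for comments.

Concluding "no effect" would confuse cells that never responded with cells that responded and recovered. Membranes can return to baseline in around ten minutes, so even excellent images taken at half an hour cannot distinguish the two.

I recommend repeating the work with fixation immediately after loading, ideally within a minute or so. Although the probe's response is reversible, a lifetime difference can persist through paraformaldehyde treatment when labeled cells are fixed in the perturbed state. The slow handling can then come afterward.

She should again label first, using 1 µM probe at 37 °C for 40 minutes. She then needs unloaded, just-loaded and recovered aliquots, with ten minutes as a first recovery interval to be tuned by a time course. Each receives 4% paraformaldehyde for 15 minutes at room temperature and is rinsed twice.

The repeat also needs proof that the assay can detect stretching. Labeled cells in normal PBS (about 274 mOsm) and half-strength PBS (about 137 mOsm) should undergo the same fixation before the swelling subsides, preferably with buffer strengths held constant.

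All samples go onto poly-L-lysine glass for equatorial imaging after an equal wait. For each cell, she should fit I(t) = A1·exp(−t/τ1) + A2·exp(−t/τ2) and record the lifetime contributing most photons, ordinarily the longer. The maps deserve inspection for local increases that averaging obscures.

A convincing response would be an elevated just-loaded group and a recovered group near baseline. A null is interpretable only if the hypoosmotic cells read above their isotonic partners. Failing that, she must fix faster or measure live.

The revised summary should claim only relative changes among identically fixed samples, consistent with altered tension. Lipid composition influences the readout, and live-cell calibration does not carry over. The technique is only lightly tested, so she should rely on her own osmotic check and avoid unvalidated variations such as permeabilization, other fixatives, labeling after fixation or long storage.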